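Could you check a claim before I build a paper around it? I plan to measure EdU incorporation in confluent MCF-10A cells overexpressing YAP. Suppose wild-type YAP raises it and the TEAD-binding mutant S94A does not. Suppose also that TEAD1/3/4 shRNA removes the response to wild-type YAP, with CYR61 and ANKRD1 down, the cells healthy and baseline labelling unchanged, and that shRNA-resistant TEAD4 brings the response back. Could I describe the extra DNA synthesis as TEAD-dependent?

Yes. That claim goes wrong when S94A is its only support. In MCF-10A cells the mutant also associates less with serum response factor, and it fails to induce IL6 or mammospheres even though TEAD depletion increases both under wild-type YAP.

Your argument would stand without the mutant. You would have removed TEAD with YAP intact, lost the response in healthy cells, and recovered it by restoring TEAD. Lead the figure with the knockdown and rescue, show S94A as supporting evidence, and call the EdU response TEAD-dependent.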